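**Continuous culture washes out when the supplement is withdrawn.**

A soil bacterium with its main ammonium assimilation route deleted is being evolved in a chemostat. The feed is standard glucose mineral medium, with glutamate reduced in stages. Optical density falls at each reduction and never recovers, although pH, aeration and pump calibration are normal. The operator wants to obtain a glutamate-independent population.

The usual remedy is a longer run or a larger vessel, but extra mutants are useless if the feed cannot support them. A makeshift pathway may need far more ammonium than the native one. First, run parallel cultures at one, three and five times the standard ammonium level, within wild-type tolerance, and withdraw glutamate again. Continue with whichever feed sustains growth. The best level must be found for each organism, and none will work without an enzyme capable of the reaction. Record the concentrations alongside any washout.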